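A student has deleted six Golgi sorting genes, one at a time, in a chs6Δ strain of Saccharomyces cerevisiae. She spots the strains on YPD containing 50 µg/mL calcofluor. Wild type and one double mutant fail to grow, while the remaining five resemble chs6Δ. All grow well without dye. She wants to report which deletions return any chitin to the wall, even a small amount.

**1. Can she call the five strains negative, or settle the matter by doubling the dose?**

She can do neither. YPD at 50 µg/mL can hide partial restoration, while at 100 µg/mL it can inhibit trafficking mutants with no extra chitin, presumably through other defects. She should keep the dose and switch to neutral-buffered synthetic complete medium. Cells reportedly make more chitin there, which may bring weak suppressors into view.

**2. How should she run the plates?**

For each liter, she sterilizes 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. After cooling, she adds 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to prevent dye precipitation, then Fluorescent Brightener 28 to 50 µg/mL. She also pours matching dye-free plates.

Her controls are wild type, chs6Δ, chs6Δ apl2Δ (strong positive), chs6Δ apl6Δ (weak positive) and chs6Δ apl1Δ (nonspecific sensitivity). Because the evidence is limited to one background, she pilots these first, choosing the lowest dose that separates the weak positive from chs6Δ while sparing the nonspecific control.

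She then spots tenfold dilutions of all strains, incubates at 30°C and scores on days two and three. She retains anything with reproducible, dye-dependent inhibition relative to chs6Δ, even if it was resistant on YPD.

**3. What would establish that chitin has returned?**

She must measure it in candidates and doubtful negatives. She extracts 35–50 mg of cells in 6% KOH at 95°C for 90 minutes, washes the pellet, and digests it with chitinase at pH 6.0 and 37°C for 18 hours. She measures N-acetylglucosamine with borate and dimethylaminobenzaldehyde at 570 nm against 0–2 mM standards.

Chitin (nmol/mg) = concentration (mM) × digest volume (µL) ÷ cell mass (mg).

She normalizes to wild type and compares with chs6Δ across independent experiments. Sensitivity without increased chitin is not restoration.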